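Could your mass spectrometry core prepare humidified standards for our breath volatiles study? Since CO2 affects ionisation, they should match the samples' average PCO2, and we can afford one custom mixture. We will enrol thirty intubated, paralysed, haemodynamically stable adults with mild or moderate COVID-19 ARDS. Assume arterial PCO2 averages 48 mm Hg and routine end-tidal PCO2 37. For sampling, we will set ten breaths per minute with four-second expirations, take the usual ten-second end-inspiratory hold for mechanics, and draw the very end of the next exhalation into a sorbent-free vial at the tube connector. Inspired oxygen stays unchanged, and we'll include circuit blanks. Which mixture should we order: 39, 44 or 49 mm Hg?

A routine end-tidal value of 37 mm Hg makes 39 look sensible, with a small allowance for slower exhalation. That would be right if the 11 mm Hg gap to arterial blood were fixed. But 37 describes ordinary breaths, and your sample follows a ten-second hold and a four-second expiration, giving the gas about fourteen seconds to take up CO2. During that time alveolar gas moves towards mixed venous PCO2, probably around 53 or 54 in stable patients with an arterial value of 48. Arterial PCO2 is therefore not a ceiling.

The rise should be substantial. CO2 delivery of about 200 mL per minute supplies roughly 45 mL in fourteen seconds, which in two litres of lung gas would add about 16 mm Hg if transfer never slowed. It does slow as the gradient closes, and tissue absorbs some, so an increase of around 10 to 12 is more plausible. Dropping to ten breaths per minute will probably also reduce ventilation, pushing the value higher the longer that setting precedes sampling.

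What could keep the sample near 39 or 44 instead? The strongest candidate is alveolar dead space, which can be considerable in COVID-19 ARDS. Completely unperfused regions would continue to dilute the sample, but poorly perfused regions gain CO2 during a hold, and the last gas exhaled favours slowly emptying, CO2-rich units. Shunt also contributes to the routine gap without preventing ventilated alveoli from approaching venous levels. Sampling at the very end of expiration at the connector largely excludes airway and circuit dead space. Paralysis prevents an interrupted hold, haemodynamic stability argues against poor CO2 delivery, and the vial has no sorbent to remove it. A value well above 49 is also unlikely on average, because equilibration will be incomplete and some dilution will remain.

These considerations put the likely mean in the upper forties, close to arterial, with a few mm Hg of uncertainty and some risk of lower values in patients with extensive vascular obstruction. Order the 49 mm Hg mixture.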